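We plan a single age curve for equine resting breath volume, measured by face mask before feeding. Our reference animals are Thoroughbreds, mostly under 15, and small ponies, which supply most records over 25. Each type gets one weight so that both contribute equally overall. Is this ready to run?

Best answer: Your young and old records describe different kinds of animal. Whenever one subgroup replaces another along an axis, the fitted trend is drawn toward the newcomer's values. In fruit fly wing tissue, slow-growing mutant cells cover more area in females, for unknown reasons, so a female-heavy sample can imitate a successful rescue.

Your ponies are the increasingly common subgroup, and they take smaller breaths. I would suspect an exaggerated decline with age, which could make an old Thoroughbred's low volume look normal.

Check first, because one weight per group can leave changing composition embedded in the age curve. The pooled fit may even escape the separate curves' range. In humans, probably for this reason, pooled GLI 2023 forced vital capacity exceeds the highest 2012 group prediction after about 78 in women and 91 in men of average height, lowering percent predicted.

Within each age band, divide each type's weight × count by the sum for both types. Then overlay separate and pooled curves. If shares trend and slopes disagree, use separate curves or average them in fixed proportions, over ages that both types cover.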